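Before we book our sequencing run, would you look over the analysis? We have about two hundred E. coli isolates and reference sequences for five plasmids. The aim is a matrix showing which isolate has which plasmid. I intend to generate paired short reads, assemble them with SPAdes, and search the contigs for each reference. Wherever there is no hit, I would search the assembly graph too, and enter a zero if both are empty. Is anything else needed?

Yes, the empty cells need more work. With E. coli Illumina reads, SPAdes can omit an entire plasmid from contigs and graph alike, even when there are enough reads to reconstruct it. The contigs come from the graph, so your two searches are not independent evidence. About one plasmid in twenty-five is missing from both with version 3.14.0 in careful mode at k-mer lengths of 37, 57 and 77. For other versions or settings, assume neither that rate nor freedom from the problem.

1. Run your planned search and keep its positives. Most plasmids are at least partly represented, and the next tool misses some that this search finds.

2. Mark every empty cell as unresolved, and retrieve the reads for those isolates. This is the change that matters most.

3. Remove adapters, quality-trim at Phred 20, and run plasmidSPAdes on the paired reads with default settings.

4. Use QUAST to align each bin, a group of contigs predicted to form one plasmid, to each missing reference.

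5. Calculate recall as aligned length divided by plasmid length, and precision as aligned length divided by bin length. You need precision because bins often contain chromosomal sequence.

6. Calculate F1 = 2 × precision × recall / (precision + recall), and accept 0.95 or above as a correct reconstruction. Expect to regain about half of the plasmids that the standard assembly missed. A failure at this step is inconclusive.

7. For cells that are still empty, map the reads to the reference. Nearly complete coverage, including plasmid-specific regions, means the plasmid is likely present.

Fill the matrix with "present" for hits from either assembly and "likely present" for those supported by mapping. Where the specific regions have no coverage despite good chromosomal depth, enter "not detected in the reads" in place of your zero.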